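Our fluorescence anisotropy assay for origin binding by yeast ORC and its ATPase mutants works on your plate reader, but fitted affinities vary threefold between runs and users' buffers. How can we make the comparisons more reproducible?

Start by having everyone use one assay buffer, and run the same wild-type reference on every plate. Differences in salt and nucleotide are the likeliest cause, because origin binding by ORC depends strongly on both. A reasonable starting buffer is 25 mM HEPES pH 7.6, 100 to 150 mM potassium glutamate, 5 mM magnesium acetate, 1 mM DTT, 0.01% NP-40, 0.1 mg/ml BSA and 1 mM fresh ATP. Dilute the protein so that every well receives the same amount of storage buffer, and keep any competitor DNA identical.

The next suspect is the active protein concentration. Use single-use aliquots, spin them after thawing, and estimate each preparation's active fraction by titrating against probe at least tenfold above the Kd. For affinity measurements, keep the probe below the Kd, typically around 1 nM, and fit a quadratic binding equation, since ORC can bind tightly enough for depletion to matter. Use 12 to 16 twofold dilutions that reach both plateaus.

Timing and temperature also matter. Use black non-binding plates at 25 °C, and read at 15, 30 and 60 minutes to find when the curve stops changing. If wild type drifts while hydrolysis mutants do not, try an ATP regenerating system or compare them in ATPγS. Mutants with impaired ATP binding may need more nucleotide, so check that doubling it changes nothing.

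Normalising to wild type may not cancel buffer effects. The arginine-finger mutant Orc4-R267A can bind normally in mild conditions yet lose ATP-stimulated binding in stringent ones, probably because of higher salt and competitor. Test each mutant beside wild type in your chosen buffer with ATP, ATPγS and no nucleotide. If a mutant binds weakly where wild type in ATPγS binds well, do not attribute that to lost hydrolysis.

On the reader, save one protocol with fixed gain, focal height and G factor, and include buffer blanks and free probe. Check total intensity too, because a change on binding biases the fit unless you correct for it.

To locate the variation quickly, test one aliquot each of wild type and a mutant in each user's buffer on a single plate, then repeat on another day. Differences within a plate implicate the buffers, while shifts between days suggest protein handling or settings. Report each mutant's Kd relative to the same-plate wild type over three independent runs, and treat differences below twofold cautiously.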